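An assay that cannot distinguish inside from alongside will report both as inside. Take the uptake of bacteriophages by mammalian cells. You break the cells open and count infectious particles. But phage stuck to the surface, some of which can stay on through an acid wash, are counted too, and uptake comes out too high.

Or take delivery of a reporter gene to a sheet of epithelium. The few glowing cells may be stragglers resting on the sheet, yet a flattened image places them within it. In both cases, the readout has thrown away the boundary on which the claim depends.

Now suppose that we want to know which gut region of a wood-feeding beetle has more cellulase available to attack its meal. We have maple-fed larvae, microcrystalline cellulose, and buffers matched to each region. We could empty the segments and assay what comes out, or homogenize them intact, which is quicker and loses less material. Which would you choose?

Ask what boundary the homogenizer destroys. The wood is in the lumen, and in the midgut it is wrapped in a sleeve, the peritrophic membrane. Enzymes in the wall are our surface phage, our stragglers. They probably finish off soluble fragments, but grind them up with the rest and they score as attacking wood. In one beetle, they make up around four fifths of midgut activity, so intact segments point to the midgut while contents point to the hindgut. Your species may differ.

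So take the first route, and assay the contents apart from the wall. Slit each segment in about a hundred microlitres of cold buffer, open that sleeve, and rinse without scraping. Keep the wall in its own tube. Disrupt, spin, and extract the pellet with mild detergent, because wood particles can carry much of the activity. Then add the two luminal extracts, sum the hindgut's compartments, and compare.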